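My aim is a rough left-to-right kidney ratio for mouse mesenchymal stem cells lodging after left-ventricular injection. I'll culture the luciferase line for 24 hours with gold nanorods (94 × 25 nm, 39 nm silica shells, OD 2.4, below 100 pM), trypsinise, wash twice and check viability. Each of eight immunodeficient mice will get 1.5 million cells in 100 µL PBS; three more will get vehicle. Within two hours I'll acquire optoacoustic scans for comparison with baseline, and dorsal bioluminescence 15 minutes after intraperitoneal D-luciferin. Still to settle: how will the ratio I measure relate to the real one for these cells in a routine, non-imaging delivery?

The imaged cells carry a load of gold and silica that routinely delivered cells lack, and early lodging depends largely on cell size and stiffness. Could the label change where they stop? Each coated rod occupies roughly 0.001 fL, so even tens of thousands would add only a few percent to a cell of about 2,000 fL, and barely alter its diameter. Washing removes free rods, and the viability check covers overt toxicity. Moreover, both kidneys receive the same suspension, so any small change in trapping would affect both and largely cancel. The split is set mainly by renal blood flow.

I expect the measured ratio to be a fair approximation of that in routine delivery, probably near 1:1 with scatter between mice. I'll calculate it for each animal from the optoacoustic increase over baseline in matched kidney regions, using the vehicle mice to gauge background variation. Dorsal bioluminescence, which is more sensitive to kidney depth, will provide a coarser check that the signal comes from living cells.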